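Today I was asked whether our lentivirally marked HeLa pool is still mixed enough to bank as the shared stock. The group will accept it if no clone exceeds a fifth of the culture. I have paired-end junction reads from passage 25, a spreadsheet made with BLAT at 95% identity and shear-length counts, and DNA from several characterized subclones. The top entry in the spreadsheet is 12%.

I can't approve this yet. A clone whose flank differs from the reference could lose nearly every read at that cutoff, however large it is. I'll realign with BWA-MEM, filtering on mapping quality and an exact match of the first three genomic bases, then confirm that the subclones show all their expected sites.

The 12% could also be low, because big clones run out of distinct shear lengths, even with statistical correction. Lacking molecular tags, I'll check the leaders by read fraction, allowing for PCR bias, before applying the one-fifth rule.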